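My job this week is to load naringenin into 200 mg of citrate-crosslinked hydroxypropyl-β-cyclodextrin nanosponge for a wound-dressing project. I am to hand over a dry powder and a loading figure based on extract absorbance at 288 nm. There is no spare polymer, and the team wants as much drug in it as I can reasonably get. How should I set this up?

I could book the freeze-dryer and dry the supernatant from an aqueous stir, trusting water to favour binding. That would leave me with about a tenth of the loading that an ethanol soak and filtration gives for this very network. With the soak I can expect drug amounting to roughly 5% of the carrier's mass. So I will dissolve 400 mg of naringenin in 40 mL of absolute ethanol, add my 200 mg, and stir in darkness for 48 hours. I will filter, keep the solid, and give it 72 hours at 25 °C before assaying.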